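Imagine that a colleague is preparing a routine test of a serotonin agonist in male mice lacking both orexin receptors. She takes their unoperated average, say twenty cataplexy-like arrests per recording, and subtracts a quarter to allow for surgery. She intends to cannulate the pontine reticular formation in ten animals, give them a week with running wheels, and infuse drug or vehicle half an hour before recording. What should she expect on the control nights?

She is counting on fifteen arrests, but she should be prepared for about one. In this preparation, cannulation plus vehicle can remove roughly 95% of arrests despite the week of recovery and the wheels. That estimate comes from sparse counts, so her own loss may differ. Stress and local disturbance of the brainstem are both possible explanations, but neither is established.

With so few events, ten mice might reveal a large increase but hardly any suppression. Falling back on preoperative counts would mislead her, since a drug that tripled arrests over vehicle could still look protective.

She should begin with four to six mice that have reliable arrests, scoring arrests and running before surgery, after recovery without infusion, and after vehicle, preferably twice each. A fall confined to infusion nights makes habituation worth trying, and a fall with the implant alone suggests trying longer recovery. Both are unproven and need a repeat measurement.

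She should then recalculate from the vehicle rate. If it remains near zero, she should switch to intraperitoneal dosing, where saline leaves enough arrests to suppress.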